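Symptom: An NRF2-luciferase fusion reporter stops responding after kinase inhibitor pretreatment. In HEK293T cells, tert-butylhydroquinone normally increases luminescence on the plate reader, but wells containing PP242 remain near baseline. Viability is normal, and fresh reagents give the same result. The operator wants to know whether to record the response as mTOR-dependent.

An inhibitor's effect on a reporter reflects everything the compound hits. PP242 can suppress NRF2 accumulation in HEK293T cells where Torin1, rapamycin and starvation leave it intact, probably through another target. NRF2's brief lifetime therefore proves no mTORC1 requirement.

Before assigning a mechanism, run all four treatments beside vehicle and compare their activator-minus-baseline signals. Above all, match PP242 and Torin1, an unrelated active-site inhibitor, for loss of phospho-S6K and phospho-4E-BP1. Record a block unique to PP242 as probably off-target. The evidence is sparse and varies between laboratories, so let your own comparison decide.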